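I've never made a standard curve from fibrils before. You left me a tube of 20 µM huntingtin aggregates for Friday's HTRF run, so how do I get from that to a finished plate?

Resuspend the fibrils, make a dilution series starting in the micromolar range, and add the antibodies. Treat the 20 µM as monomer equivalents unless the label says otherwise. Huntingtin aggregates can read as blank in HTRF below a few tens of nanomolar, probably because few of their epitopes hold a donor and acceptor close together.

Fibrils settle, so mix well and don't pellet them. Sonicate an aliquot briefly, recording the settings for next time. Using low-binding tubes and the same buffer as your samples, add 24 µl to 96 µl to make 4 µM. Make eleven twofold dilutions by carrying 60 µl into 60 µl, mixing and changing tips each time. That gives 2 µM to about 1 nM in the wells, a broad first range because the limit varies with antibodies, fibrils and reader.

In a white, low-volume 384-well plate, put 10 µl of each standard, buffer blank and sample in triplicate, with samples at two modest dilutions. Add 10 µl of antibody mix at our assay's usual concentrations, or start with 1 nM donor and 10 nM acceptor final. Seal, incubate for two hours at room temperature, and read at 665 and 620 nm for a red acceptor.

Calculate the 665/620 ratio, subtract the blank, and fit a four-parameter curve. Quantify only samples well above the detection limit, which is the concentration giving the blank mean plus three standard deviations. If the highest standards dip, that is the hook effect, so use only the rising part. Make the dilutions fresh on Friday, and try a practice curve beforehand if you can.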